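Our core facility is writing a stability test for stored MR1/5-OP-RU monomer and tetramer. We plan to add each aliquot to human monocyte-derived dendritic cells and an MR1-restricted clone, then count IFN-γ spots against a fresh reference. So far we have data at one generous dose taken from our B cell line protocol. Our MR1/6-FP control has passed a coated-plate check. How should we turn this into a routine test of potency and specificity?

Start by qualifying the control in the complete assay. At high concentrations, MR1/6-FP can stimulate in dendritic cell cultures even after passing a coated-plate check. That check measures direct recognition and leaves out uptake and possible cargo transfer. Assuming the control is blank would overstate specificity, while demanding a blank at an excessive dose could fail good stock.

1. Dilute agonist and control in parallel, from your maximum to well under 0.1 pM. Expect an agonist tetramer EC50 near 0.2–1 pM, several hundredfold below that with B cell lines.

2. At every concentration, compare 6-FP with dendritic cells plus clone alone, and graph it separately. Watch for a late rise. This behavior is documented for only one clone, so establish its onset and size locally.

3. Set the routine dose where 6-FP is at background and fresh agonist is clearly positive but unsaturated. Saturation would also conceal storage losses.

4. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope. Compare stored and fresh EC50 values with an extra sum-of-squares F-test. For a control without a plateau, record the dose at which it exceeds background.

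5. Follow up a rising control using immobilized reagent, cultures without dendritic cells, and anti-MR1 versus isotype. Cover several doses, since saturation can mask the roughly thirtyfold agonist shift caused by blocking. The rise has no established cause and does not prove contamination.

6. Express potency per ligand, counting four per tetramer if fully occupied. Expect monomer to be about fourfold more potent than tetramer and twentyfold more potent than free 5-OP-RU.

7. Verify transfer during assay development. MR1-knockout presenting cells should lose the 5-OP-RU response, wild-type MR1 should restore it, and a mutant that cannot present it should fail. Any 6-FP activity needs separate controls before you attribute it to that ligand.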